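A hasty reader would take rising sulfur on a chitosan-coated gold surface as proof that more of a sulfur-containing reagent had joined the coating. At high doses, however, the coating thins and much of the sulfur binds the gold, probably by displacing chitosan. The general difficulty is that a sum cannot say which source supplied it, so assigning it all to one source overestimates that source.

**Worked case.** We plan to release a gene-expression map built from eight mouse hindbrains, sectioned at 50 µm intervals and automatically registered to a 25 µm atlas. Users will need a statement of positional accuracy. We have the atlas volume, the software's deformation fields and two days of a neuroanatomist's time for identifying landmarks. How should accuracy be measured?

The customary choice is target registration error (TRE), the distance between an atlas landmark and the expert's section mark after registration. This too is a total. True misalignment corresponds to sulfur on the coating, and her marking error to sulfur on the gold. Quoted alone, TRE would lead users to distrust detail that the map may resolve.

Her share can be several times the algorithm's. A detailed spectrum distinguishes two kinds of sulfur, but nothing in a distance reveals its origin, and repeated marks may agree on the wrong place. The truth must be constructed.

Have her define about 20 atlas landmarks. Cut the atlas digitally at a typical oblique angle and 50 µm spacing, then apply recorded shifts, rotations and realistic warps. Register this stack with the production settings, while she marks it blind, choosing sections herself. Score each against the known mapping. Publish annotator error, algorithm error (a best case, since simulated tissue never tears) and combined TRE separately, alongside each real brain's TRE labelled as combined.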